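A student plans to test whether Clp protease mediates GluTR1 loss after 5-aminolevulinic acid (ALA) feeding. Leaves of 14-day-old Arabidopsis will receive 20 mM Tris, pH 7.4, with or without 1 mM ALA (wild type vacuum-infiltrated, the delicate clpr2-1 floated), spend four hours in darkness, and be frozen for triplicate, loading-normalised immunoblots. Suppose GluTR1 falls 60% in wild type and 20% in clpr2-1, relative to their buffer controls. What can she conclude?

The obvious reading is that ALA triggers GluTR1 degradation and that Clp does much of the work, since the loss shrinks from 60% to 20% when the protease is impaired.

That reading requires both genotypes to receive a similar stimulus, and here they were fed differently. Vacuum infiltration fills the leaf's air spaces with ALA solution within minutes, whereas a floating leaf takes it up gradually through the cuticle, stomata and cut surfaces. Over only four hours, that could substantially reduce both the dose and the time for which cells are exposed. Less ALA would give less GluTR1 loss, which is exactly the pattern being attributed to the mutation. The buffer controls account for handling, and normalisation accounts for loading, but neither corrects for ALA delivery. Triplicates simply repeat the same bias.

She should float both genotypes, first confirming that floated wild type loses GluTR1. Measuring ALA-induced protochlorophyllide accumulation in parallel leaves would show whether the two take up and metabolise comparable amounts. If the mutant still retained more GluTR1 under those conditions, that would support a role for Clp.

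As designed, the experiment shows that ALA feeding lowers GluTR1 in infiltrated wild-type leaves. She cannot conclude that Clp mediates the loss, because the feeding method alone could explain the difference between genotypes.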